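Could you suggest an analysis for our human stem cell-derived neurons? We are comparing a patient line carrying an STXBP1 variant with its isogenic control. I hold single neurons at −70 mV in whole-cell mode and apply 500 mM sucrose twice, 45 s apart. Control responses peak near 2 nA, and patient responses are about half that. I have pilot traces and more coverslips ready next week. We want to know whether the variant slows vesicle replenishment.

Most people would divide the second charge by the first and call that the fraction replenished. However, sucrose itself can raise access resistance, which shrinks the second response. Your controls have larger currents and would lose proportionally more, potentially hiding a patient deficit.

Allow for roughly a doubling, although the evidence for that size is thin. Measure it next week by applying a 5 mV hyperpolarizing step about 100 ms before each application. Access resistance is the step size divided by the peak capacitive current. Compensate where stable, fix exclusion limits beforehand, and report both resistances and their ratio for each line.

Next, multiply each current I by its uncompensated resistance R. If this is appreciable beside your driving force V, about 70 mV, recalculate every point as I/(1 − I × R/V), using magnitudes. Then subtract the plateau, integrate, and see whether your conclusion changes. This is only a sensitivity check.

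Present the charge ratios as relative recovery at 45 s, since they do not establish the fraction replenished.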